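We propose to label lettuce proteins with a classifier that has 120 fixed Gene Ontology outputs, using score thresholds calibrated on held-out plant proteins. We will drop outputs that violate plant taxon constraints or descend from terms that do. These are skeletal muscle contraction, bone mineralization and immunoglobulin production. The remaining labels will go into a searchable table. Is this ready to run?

Reviewers often ask whether thresholds transfer between kingdoms, but yours are calibrated on plants. I paused instead at the automatic rejection of whole branches, because rules of that sort lose the true cases that don't fit their designers' picture. Across the full ontology, this one removes plant terms such as epidermal cell fate specification, which sits beneath a heading framed for animals.

That failure requires a real plant process among the rejected labels. Your classifier has a closed vocabulary, and you have named everything that it will lose. Lettuce has no skeletal muscle, makes no bone and produces no immunoglobulins, so each deletion is correct whatever the term's ancestry.

I recommend running it as written. Drop those three outputs, apply the calibrated thresholds to the other 117, and publish the table.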